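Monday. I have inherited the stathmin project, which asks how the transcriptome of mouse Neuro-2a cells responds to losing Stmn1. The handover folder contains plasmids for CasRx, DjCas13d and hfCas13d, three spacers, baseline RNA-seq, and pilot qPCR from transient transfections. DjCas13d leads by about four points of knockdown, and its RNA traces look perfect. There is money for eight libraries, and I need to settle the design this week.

The reads I get will reflect whatever survives in a cell containing activated nuclease. Cas13d binds Stmn1 RNA, becomes active, and cuts that RNA along with others nearby. The more Stmn1 there is, the more enzyme wakes up. My gene list will mix that damage with real stathmin biology, and the non-targeting wells cannot separate them because their enzyme stays dormant. Extra replicates would not help either.

So I will first rank Stmn1 in the baseline data. I expect it to be in the top 5%, which I will count as risky, remembering that no lower level is proven safe.

If so, I am using hfCas13d. Four points are a poor trade for hundreds of spurious changes, which DjCas13d can produce behind a perfect trace. CasRx is out too, given its strong collateral activity. Could I just turn DjCas13d down? No, even weak knockdown can come with distortion. If hfCas13d falls short, I will try the other spacers. The pilot does not even establish which enzyme is more potent, since I would first need to titrate plasmid to equal protein levels.

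The support for this choice is narrow and other groups' findings are mixed, so I should test it here. I will co-transfect untargeted mCherry and read it at 24 to 48 hours. For each enzyme, I will divide fluorescence with the Stmn1 guide by fluorescence with the non-targeting guide. A repeatable dip below one is a warning, as are new bands under 28S. No dip is encouraging but inconclusive.

All eight libraries then go to hfCas13d, four per guide. When they return, I will look for a fall in mCherry or Cas13d reads in the knockdowns. Should I ever sequence DjCas13d at similar depletion, I will doubt anything it alone shows. My headline genes get repeated with CRISPRi, because hfCas13d is not spotless against extremely abundant targets.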